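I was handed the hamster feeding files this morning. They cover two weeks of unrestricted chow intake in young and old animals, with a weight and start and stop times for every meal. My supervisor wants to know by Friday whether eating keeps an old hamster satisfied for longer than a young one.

My instinct is minutes per gram, but a snack can land on a half-full stomach, and that ratio also credits baseline waiting to the snack. I need fullness at each meal's end. Starting at zero after a long pause, I'll shrink its square root by k × gap/2 over each gap, stopping at zero, then square it and add the next meal. I'll choose one k that best predicts held-out young animals' intervals. Then I'll regress the following intervals on fullness, with animal intercepts and lighting phases separate, and compare slopes between ages. This comes mainly from rats, so I'll check held-out errors against the ratio's, and confirm pouched food wasn't counted as eaten.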